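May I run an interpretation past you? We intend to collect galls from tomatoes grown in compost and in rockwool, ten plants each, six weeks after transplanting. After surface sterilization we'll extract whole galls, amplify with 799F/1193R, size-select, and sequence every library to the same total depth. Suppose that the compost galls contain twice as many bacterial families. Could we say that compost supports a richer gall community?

You would be equalizing total effort on samples in which the part you care about is small and may vary. When an overwhelming background takes a share of every measurement, equal totals can conceal very unequal sampling, and the better-sampled group appears more diverse.

In galls, the plant's chloroplast and mitochondrial rRNA genes take that share. Imagine that compost galls simply hold more bacteria, giving 4% bacterial reads against 1% in rockwool. You would have looked four times as hard at them, and could find extra families in an otherwise identical community.

You may be spared, because findings differ from lab to lab. Discriminating V5–V7 primers with size selection can leave poplar and olive libraries nearly free of host, whereas tomato gall libraries can stay over 90% plant.

Settle it with a sequenced pilot from both substrates. If plant reads are abundant, design oligos to block the rRNA genes of the organelles represented, with an exact match to your tomato, a poor match to bacteria and a 3′ C3 spacer. Add them to the first PCR, tuning concentration and annealing temperature together. With both organelles blocked, the bacterial share can climb roughly twentyfold. Modest bias is possible, so compare three extracts with and without blockers, alongside a blank. Then use one protocol for both substrates, and compare richness at an equal bacterial depth where the curves level out, probably near 10,000 reads.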